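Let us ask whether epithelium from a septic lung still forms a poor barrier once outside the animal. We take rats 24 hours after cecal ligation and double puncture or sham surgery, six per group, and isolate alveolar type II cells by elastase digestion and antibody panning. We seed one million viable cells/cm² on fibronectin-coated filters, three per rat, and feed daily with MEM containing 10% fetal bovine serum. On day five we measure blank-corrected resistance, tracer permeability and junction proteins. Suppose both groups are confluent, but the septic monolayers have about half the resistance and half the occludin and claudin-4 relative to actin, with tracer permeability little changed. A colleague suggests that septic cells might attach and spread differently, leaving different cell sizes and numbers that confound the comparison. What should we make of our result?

Cell size matters because smaller cells put more junction length into each square centimetre, giving ions more routes across. However, junction length rises only with the square root of cell density. Halving resistance by geometry alone would take roughly four times as many cells, which is implausible after equal viable seeding of cells that divide little in culture.

Poorer attachment of septic cells would instead leave fewer, larger cells. That could lower junction protein relative to actin, but it would raise resistance. More numerous, smaller cells would lower resistance but should, if anything, increase junction protein. Neither change explains both observations.

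Poor spreading might also leave tiny holes in an apparently confluent sheet. Yet holes sufficient to double ion conductance would pass tracer freely and raise its normally low flux markedly. The nearly unchanged permeability argues against them, and fits a change in the junctional pathway that admits small ions while excluding larger molecules.

The result therefore supports a persistent, selective barrier defect: five days after isolation, cells from septic lungs form monolayers with about twice the ion conductance and less occludin and claudin-4, while largely retaining their barrier to the tracer. Counting nuclei and outlining cells on the existing filters would answer the colleague directly, but is unlikely to change that reading. Loss of these proteins is a plausible cause, although showing causation would require restoring them and seeing resistance recover.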